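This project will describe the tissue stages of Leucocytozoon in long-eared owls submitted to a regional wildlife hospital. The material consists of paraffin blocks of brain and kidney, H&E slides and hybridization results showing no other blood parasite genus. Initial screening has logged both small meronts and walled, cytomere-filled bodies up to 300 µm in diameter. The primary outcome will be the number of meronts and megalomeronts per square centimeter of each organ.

Before counting, we will test whether each wall belongs to a vessel, because meronts massed in a lumen would inflate a size-based megalomeront count. Consecutive sections will be examined for smooth muscle actin, an inner cell lining, erythrocytes within intact walls and branching. Where actin and anatomy concur, we will tally an intravascular meront cluster separately. A megalomeront will require one enlarged host cell with its greatly enlarged nucleus, and all other large bodies will remain unstaged. As the accuracy of these criteria is unknown, every assignment will be checked on additional levels.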